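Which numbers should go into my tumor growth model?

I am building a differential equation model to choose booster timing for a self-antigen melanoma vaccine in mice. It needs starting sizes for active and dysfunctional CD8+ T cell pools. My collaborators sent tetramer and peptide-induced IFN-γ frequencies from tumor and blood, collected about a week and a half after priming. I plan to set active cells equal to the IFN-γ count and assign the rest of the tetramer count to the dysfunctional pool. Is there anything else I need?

Those numbers come from separate aliquots tested against different thresholds. A cell registers with tetramer if its receptors are dense and strong enough to retain the reagent. It registers for IFN-γ if hours of concentrated peptide elicit even a little. Early after vaccination against self, tumor infiltrates can fail the first test more often than the second.

Your subtraction could therefore produce a negative dysfunctional pool, while your active pool contains the impaired cells. Any booster schedule would inherit both errors.

Treat the background-corrected frequencies as two incomplete observations of an unknown total, and see whether the preferred schedule survives a range of totals. Compute tetramer/IFN-γ by tissue. If it is roughly one in blood and smaller in tumor, allow tetramer detection to differ between compartments.

To constrain activity, ask for IFN-γ intensity, TNF-α and CD107a among responders, ideally with spleen as a reference. Also request tenfold peptide titrations normalized to their plateaus, which reveal lost sensitivity.

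Don't hard-code the gap. Evidence for it is thin, and prolonged exhaustion may reverse it, so later time points need their own measurements.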